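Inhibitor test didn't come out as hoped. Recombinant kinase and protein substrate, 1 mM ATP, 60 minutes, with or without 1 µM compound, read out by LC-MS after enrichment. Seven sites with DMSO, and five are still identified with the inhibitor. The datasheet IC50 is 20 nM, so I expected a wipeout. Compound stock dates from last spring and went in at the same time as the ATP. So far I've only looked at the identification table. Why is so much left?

The inhibitor may well have worked, since even a few percent residual phosphorylation can be identified after enrichment. Compare each phosphopeptide's MS1 peak area between samples, with match between runs and global normalisation off.

If the drop is small, suspect the conditions. At 1 mM ATP, a competitive inhibitor's IC50 can rise tens of times, and an hour lets residual activity catch up. Preincubate for 20 minutes, use 50 µM ATP and low nanomolar kinase, and stop at 10 minutes, testing 0.1, 1 and 10 µM compound.

Even bacterially expressed substrate can give sporadic sites without added kinase. Not every preparation does, so check with three identically processed substrate-plus-ATP controls, and judge inhibition only on sites reproducibly above them. Include a no-ATP control to reveal sites that were already phosphorylated, and run controls first to avoid carryover. If inhibition is still weak, compare fresh compound with the old stock, using ADP-Glo or a Phos-tag gel for speed.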